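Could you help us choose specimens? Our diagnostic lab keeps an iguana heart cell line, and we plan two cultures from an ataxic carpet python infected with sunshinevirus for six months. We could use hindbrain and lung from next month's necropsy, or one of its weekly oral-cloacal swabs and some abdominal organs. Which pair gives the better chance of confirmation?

The appeal of your first pair rests on treating pathology as a map of infectivity. In prolonged infections the two can separate, since tissue changes may outlast their trigger or arise from immune attack. Should that apply to your hindbrain and lung, you would get two blanks and might wrongly blame the cells.

On viper heart cells, brain from such pythons fails despite its consistent lesions, as does lung, while swabs, liver and kidney yield virus. The reason is untested. I suspect the ranking carries over, but only running the same specimens on both lines would settle it, so freeze spares.

Take the second pair. Compare all the swabs by qPCR and culture the richest, clarified and filtered at 0.45 µm, with antibacterial and antifungal cover. For the organs, use a clarified homogenate of pooled liver and kidney.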